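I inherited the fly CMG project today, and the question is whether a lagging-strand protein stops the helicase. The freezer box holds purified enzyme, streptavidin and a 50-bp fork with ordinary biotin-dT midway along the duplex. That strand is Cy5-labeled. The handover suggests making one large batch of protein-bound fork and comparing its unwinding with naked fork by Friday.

A premixed batch is tempting, but what would a weak band tell me? With protein that near the junction, I could lose half my product simply because CMG had trouble getting on. I need it aboard before the obstacle exists.

So I'll give 50 nM CMG two hours at 37°C with 5 nM naked fork and 0.1 mM ATPγS. The blocker goes in next, for however long a pilot shift says saturation takes. Then comes 2.5 mM ATP plus excess biotin, for ten minutes at 30°C. I'll keep a premixed tube and an unblocked tube beside it, since crowding is only the likely explanation and my fork may behave differently.

Could a strong band fool me too? Yes, if streptavidin drops off the duplex by itself. I'll order traptavidin and first challenge the bound fork with biotin under those reaction conditions, minus CMG. Testing the lone oligo would falsely reassure me, because streptavidin holds there.

I'll believe in bypass if the released Cy5 strand remains shifted on an unheated native gel.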